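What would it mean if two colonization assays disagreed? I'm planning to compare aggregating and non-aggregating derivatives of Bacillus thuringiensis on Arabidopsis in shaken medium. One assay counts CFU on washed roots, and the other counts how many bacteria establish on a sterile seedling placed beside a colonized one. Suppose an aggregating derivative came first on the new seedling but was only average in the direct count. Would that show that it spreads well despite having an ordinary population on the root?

**Best answer:** It would show good spread and an ordinary number of firmly attached cells. The total population would still be unknown. Aggregating derivatives selected for moving between roots can lose most of their thick biofilm during transfer and washing, so direct counts probably understate their load.

That loss might explain your disagreement, but the link isn't established. Spread also involves leaving one root and growing on another, and your strain may simply hold on less tightly and disperse better.

To measure the load, handle it alongside a non-aggregating strain. Image before lifting and after an identical, gentle rinse in fresh medium, putting any dropped clumps into the rinse. Disperse roots and rinses, confirm dispersal by microscopy, and plate both. Plate the culture liquid too, and subtract its CFU per ml times the carried-over volume from the rinse count.

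If the aggregator loses a much larger share and adding it back changes the order, try ranking total load on root plus corrected rinse counts. Report the new-seedling result separately, as spread.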